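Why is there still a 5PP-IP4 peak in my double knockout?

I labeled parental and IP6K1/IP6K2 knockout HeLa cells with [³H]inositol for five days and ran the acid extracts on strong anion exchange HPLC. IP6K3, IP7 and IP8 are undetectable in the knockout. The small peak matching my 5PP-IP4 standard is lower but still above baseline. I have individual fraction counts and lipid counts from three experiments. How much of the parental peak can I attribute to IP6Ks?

Best answer: Attribute to them the part that disappears. Another species appears to co-elute with 5PP-IP4, so counting the whole peak overestimates it. Don't write the peak off, though. Even in untreated cells it can be largely IP6K-dependent, and given your controls, a remnant does not by itself imply surviving kinase activity.

First check your integration boundaries. I(2,3,4,5,6)P5, or its inseparable enantiomer I(1,2,4,5,6)P5, forms a separate, earlier peak that can rise after IP6K loss. Including it would mask the fall. Locate it with a standard made from labeled IP6, recombinant IP6K1 and ADP, and collect finer fractions if necessary.

Next, divide the counts at the 5PP-IP4 position by each sample's lipid counts. Within each experiment, divide the knockout value by the parental value to get R. The IP6K-dependent share is 1 − R, which you can average across your three experiments.

This assumes that the contaminant stays constant. If it rises in the knockout, your estimate will be too low. Report the remnant as unidentified, and use your own R, because the evidence for this pattern comes from one cell line and one separation method.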